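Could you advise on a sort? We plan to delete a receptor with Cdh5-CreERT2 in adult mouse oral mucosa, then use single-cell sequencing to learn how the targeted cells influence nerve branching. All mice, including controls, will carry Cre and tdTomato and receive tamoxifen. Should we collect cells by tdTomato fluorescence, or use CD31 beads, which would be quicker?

Tamoxifen side effects would be most people's concern, but your groups share that exposure.

What catches my eye is that the two methods are interchangeable only if your driver marks a single cell type in this tissue. Identity markers often have additional owners in places where nobody validated them. A surface profile that means conventional helper T cell in blood, for instance, can select regulatory-like cells in breast tumours.

In dorsal skin, Cdh5-CreERT2 also recombines the perineurium, a nerve sheath that expresses VE-cadherin, and receptor loss there can change branching. I can only suspect the same in mucosa. If it holds, beads would discard these CD31-negative cells, leaving you to build a vascular explanation with a rival candidate missing.

Sort on tdTomato. Look for cells expressing Krt19, Slc2a1, Itgb4 and Perp without Pecam1, and confirm in sections that labelled sheaths surround axons. Check whether they express your receptor and lose it after induction. If so, attribute any nerve phenotype to Cdh5-expressing cells, and favour neither endothelium nor perineurium until you have used a driver that separates them in mucosa.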